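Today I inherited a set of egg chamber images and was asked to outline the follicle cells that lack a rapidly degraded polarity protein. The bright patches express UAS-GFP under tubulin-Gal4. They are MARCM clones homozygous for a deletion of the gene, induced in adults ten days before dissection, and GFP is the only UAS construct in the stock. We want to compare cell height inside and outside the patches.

Can I trust the green borders? I would doubt them if Gal4 were driving RNAi, since a little hairpin can deplete cells that never look green. That is the likely reason c587 knockdown reaches cap cells even after 18°C rearing. Here, though, the protein is lost through a deletion, and the recombination that makes it homozygous also removes Gal80, allowing GFP expression. Faint Gal4 activity next door has no hairpin to drive. I'll outline the green cells as mutant and compare their heights with those of unlabeled neighbors in the same egg chamber.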